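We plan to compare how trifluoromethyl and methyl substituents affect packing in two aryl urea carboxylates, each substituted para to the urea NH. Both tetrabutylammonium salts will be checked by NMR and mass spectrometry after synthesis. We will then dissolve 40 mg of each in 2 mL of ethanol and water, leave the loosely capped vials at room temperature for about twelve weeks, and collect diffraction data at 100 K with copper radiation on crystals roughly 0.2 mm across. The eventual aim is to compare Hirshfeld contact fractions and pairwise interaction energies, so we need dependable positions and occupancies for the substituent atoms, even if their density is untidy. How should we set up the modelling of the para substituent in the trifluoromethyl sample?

What would I normally expect? An aryl trifluoromethyl group often shows rotational disorder, even at 100 K, which suggests two restrained orientations with occupancies summing to one. That model assumes, however, that every site still holds trifluoromethyl.

Could the data collection create untidy density instead? Copper absorption is readily corrected for a light-atom crystal of 0.2 mm, and cooling limits motion. Twinning or poor crystallinity should affect the whole structure.

Do NMR and mass spectrometry settle the identity? They describe the material before twelve weeks in aqueous ethanol with a basic carboxylate. Aryl trifluoromethyl groups are usually robust, but a para NH offers a route to fluoride loss through deprotonation and an aza-quinone methide, ending in an acid, carboxylate or ethyl ester. Carboxylate is a weak base in this solvent and the urea carbonyl dampens nitrogen donation, so any reaction should be slow. Still, I cannot exclude it over months, and a minor product could crystallise preferentially.

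Would a clean methyl structure reassure me? No, because methyl has no such pathway.

Wouldn't refinement expose the change? Not necessarily. Oxygen and fluorine scatter similarly, so restrained partial fluorines could absorb a carboxyl group's density with respectable residuals, while invalidating the contact fractions and energies.

How would I proceed, then? I would refine the rest of the structure first and inspect the difference map with the terminal substituent atoms omitted. Three lobes or a ring around a tetrahedral carbon, at about 1.33 Å, would support trifluoromethyl. Two peaks around a planar carbon at about 1.21 to 1.32 Å, with short hydrogen bonds, would suggest carboxyl. Because a mixture could be ambiguous, my one precaution is to redissolve crystals from that vial for fluorine NMR and LC–MS.

I think intact, rotationally disordered trifluoromethyl is the likelier outcome, but not certain enough to impose. Only once it is confirmed would I fit it, adding a second orientation if needed, with similarity restraints and occupancies summing to one.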